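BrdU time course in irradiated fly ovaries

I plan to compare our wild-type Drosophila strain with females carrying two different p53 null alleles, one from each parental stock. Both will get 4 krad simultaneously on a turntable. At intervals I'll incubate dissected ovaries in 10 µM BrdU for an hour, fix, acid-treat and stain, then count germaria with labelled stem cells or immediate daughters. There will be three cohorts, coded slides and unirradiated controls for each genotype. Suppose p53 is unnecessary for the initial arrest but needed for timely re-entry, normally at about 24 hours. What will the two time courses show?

Let's start with what makes a nucleus stain. BrdU enters DNA being synthesized during that hour in the dish, and acid exposes it to the antibody. We are taking a snapshot of S phase, so even unirradiated ovaries will have only a fraction of germaria positive at the tip.

Could something else give that signal? Repair synthesis incorporates BrdU, but repair patches after 40 Gy are tiny beside a replicating genome, so they are unlikely to mimic S-phase labelling and hide the arrest. Dividing cysts and somatic cells also label, but position and morphology let us exclude them. Conversely, missing stem cells would look like arrested ones. That would require widespread loss from the mutant niches, whereas these cells are fairly resistant to radiation-induced death, and we can see whether the tips remain occupied as we score.

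Now imagine p53 had no role. Both genotypes would dip and recover together relative to their own controls, unless genetic background separated them. Combining two alleles from different stocks complements most recessive passengers, and each genotype's unirradiated controls account for differences in basal proliferation. We would need a remaining dominant or shared variant that substantially alters recovery from damage specifically. That is possible, and a rescue transgene would test it, but it is an unlikely source of a pronounced delay and gives us no reason to expect different curves here.

Under your supposition, both time courses will fall from their baselines to low labelling within the first several hours. Wild type will then climb back towards its unirradiated level at about 24 hours, while the mutant stays low and recovers later or incompletely. The unirradiated controls should remain roughly steady. The shared fall shows that arrest is intact, and the later gap shows defective re-entry, so we should sample beyond 24 hours to see how long that delay lasts.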